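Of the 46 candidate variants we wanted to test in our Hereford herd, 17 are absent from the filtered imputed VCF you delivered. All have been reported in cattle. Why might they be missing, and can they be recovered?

Most likely they were removed by the imputation quality or allele frequency filters, or were never in the reference panel. Variants reported in other breeds can be rare or absent in Herefords, and only those in the panel can be imputed. Absence from the file doesn't show that your animals lack them.

The quickest check is to look up all 17 in the unfiltered output and then the panel's site list. Send us their positions, alleles and source assembly so we can do that. Older papers often use UMD3.1 rather than ARS-UCD1.2, and indels can be written in several ways, so some may already be present. Convert the coordinates, normalise with bcftools norm, and search by position and alleles rather than rs number.

Filtered variants can be restored with their quality scores. Test them as dosages, treating R² above 0.8 as reasonably reliable and 0.3 to 0.8 as exploratory. Those with very few carriers will give little power regardless.

Variants missing from the panel, often including structural variants, need another panel containing Herefords, a proxy in strong LD within the breed, or direct genotyping. For the important ones, I'd use KASP or targeted sequencing, with specific PCR assays for structural variants. Typing your main sires first is a cheap guide to which segregate, though it misses alleles carried only by dams.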